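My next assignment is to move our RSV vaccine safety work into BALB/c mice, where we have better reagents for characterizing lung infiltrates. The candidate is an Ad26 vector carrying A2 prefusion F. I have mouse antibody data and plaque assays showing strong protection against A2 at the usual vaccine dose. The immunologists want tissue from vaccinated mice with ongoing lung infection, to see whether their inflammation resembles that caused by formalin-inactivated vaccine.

Our vaccine and challenge virus both derive from A2, and protection is already strong. In cotton rats, that pairing protects almost every animal that seroconverts. Diluting the vaccine mainly produces infected animals without antibodies, while tenfold more challenge virus tends to add inflammation without breakthrough. I could easily collect no useful tissue.

I will therefore combine the other subgroup with borderline vaccination. My starting point is the cotton rat recipe: 2×10⁵ to 6×10⁵ viral particles, then 10⁵ pfu of RSV B Wash 18537 at seven weeks, with lungs taken five days later. Both parts matter, because higher vaccine doses cross-protect.

Those numbers are not established for mice. I will first check that this B strain reliably infects unvaccinated mouse lungs at an ordinary inoculum and that day five suits sampling. If it does not, the question belongs back in cotton rats. Then I will pilot vaccine doses in two- to threefold steps, looking for about three quarters to develop binding or neutralizing antibodies before challenge.

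The fraction that is both seropositive and infected sets enrollment. If it were a quarter and we wanted 15 such mice, I would need 60 plus a margin. I will also keep protective-dose groups, since pathology need not come with culturable virus.

Formalin-inactivated vaccine must cause significantly more alveolitis than both mock vaccination and prior infection for the model to count. I will compare each control with infected nonresponders, infected responders and protected responders separately, so that averaging cannot bury a modest effect.

Should the team also want A2 challenge, I will measure lung NS1 RNA by RT-qPCR against beta-actin, using the mock-challenged geometric mean plus ten standard deviations as the cutoff. That signal should track nasal titers and needs separate reporting, because it does not prove infectivity. Nothing we see in mice can rule out harm in infants.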